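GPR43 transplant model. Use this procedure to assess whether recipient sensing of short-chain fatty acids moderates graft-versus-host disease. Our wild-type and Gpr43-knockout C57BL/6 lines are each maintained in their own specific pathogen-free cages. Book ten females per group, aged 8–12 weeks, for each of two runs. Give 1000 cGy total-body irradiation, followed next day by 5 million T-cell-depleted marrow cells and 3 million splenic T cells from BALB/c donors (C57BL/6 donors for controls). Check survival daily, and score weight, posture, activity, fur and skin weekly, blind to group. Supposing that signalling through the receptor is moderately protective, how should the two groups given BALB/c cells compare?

Consider what an intestinal epithelial cell in one of your recipients goes through. It starts out supplied with bacterial acetate, propionate and butyrate. Irradiation damages its crypt, bacterial products leak across the barrier, and the next day BALB/c T cells enter an already inflamed host. Within about a week they are attacking the gut. A wild-type cell can use GPR43 signalling to support barrier repair throughout, while a knockout cell can still burn these fatty acids but misses that signal. Donor cells carry the receptor in both groups.

One concern is whether the ligand is still there when it is needed, since sick mice eat less and fermentation falls. To erase the comparison, concentrations would have to stay below the receptor's working range. Colonic levels normally run to tens of millimolar, while the receptor responds at roughly tens to hundreds of micromolar. Even allowing for lower exposure at the cell surface, useful signalling should persist, and your procedure includes no antibiotic depletion.

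The cell's bacterial neighbours could also differ because the lines are housed separately, and microbiota can influence this disease. To cancel or reverse the expected result, though, the knockouts would need flora protective enough to offset losing the receptor, and any benefit working through GPR43 would be unavailable to them. Nothing here suggests a difference of that size or direction. Cohousing beforehand or using littermates would strengthen the attribution, but separate cages don't change my prediction.

If the receptor is moderately protective, your knockouts given BALB/c cells should develop worse disease than the wild types, with greater weight loss, higher clinical scores and earlier or more frequent deaths. Expect both groups to become ill, with some overlap. Syngeneic controls of both genotypes should recover from irradiation and largely survive, supporting the reading that the gap reflects graft-versus-host disease.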